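A strain adopted as a tool may be a mutant in some unrelated respect. The fly line 109-30-Gal4 is used to switch on genes in ovarian stem cells, but its insertion also disrupts the gene sickie. Combine it with a lethal sickie allele and essentially no adults carry both, although ordinary ratios predict a third.

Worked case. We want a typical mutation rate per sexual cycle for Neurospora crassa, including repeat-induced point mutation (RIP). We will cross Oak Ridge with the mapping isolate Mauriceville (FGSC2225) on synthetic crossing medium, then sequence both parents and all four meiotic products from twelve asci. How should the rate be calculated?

Here too a convenient stock is presumed normal, and anything it lacks will enter the result. Mauriceville replaces the fly line, and missing mutations replace missing adults. If it contributes few, pooling the parents will roughly halve the estimate.

Mauriceville is indeed largely RIP-deficient, probably through its rid mutation, and a proficient partner does not rescue it. It gains around 5 mutations per cycle, against around 135. Count each mutation segregating 2:2 once, assign it to a parent by flanking polymorphisms, correct for detection, and divide each parent's total by twelve. Confirm Oak Ridge's competence from clustered C-to-T or G-to-A changes in repeats. Report its rate unhalved, list Mauriceville's separately, and add other proficient crosses before calling the figure typical.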